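A little of the surfactant Silwet helps Agrobacterium deliver reporter genes to cotton seedlings, but it also boosts wound-responsive transcription. The more effective bacterial strains, whose advantage is unexplained, do likewise. A brighter reporter may therefore be describing an injured plant.

Saline looks equally innocent when used to dilute Candida albicans for counting. However, it kills mutants that cannot make trehalose, probably osmotically, making their survival seem worse. Both technical aids affect the living subject that they are supposed to reveal.

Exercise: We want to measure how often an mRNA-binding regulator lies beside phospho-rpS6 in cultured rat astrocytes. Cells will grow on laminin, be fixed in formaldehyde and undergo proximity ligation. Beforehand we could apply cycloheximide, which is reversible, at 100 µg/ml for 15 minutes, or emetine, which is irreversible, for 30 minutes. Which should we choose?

Solution: Either choice acts on cells that are still able to respond, so ask which disturbs them less. The inhibitor matches the surfactant or saline, and dots match the reporter or colonies. Unlike Silwet, though, the more forceful option may not even buy extra signal. It could make a common association look rare.

Irreversibility concerns the ribosome, and says nothing about whether a partner remains. For one protein in HeLa cells, emetine reduces dots and induces eIF2α phosphorylation, as does cycloheximide at 200 µg/ml for an hour. The probable cause is initiation arrest. The short, mild pulse keeps the signal without raising that marker, so start there. Because astrocytes may differ, include vehicle coverslips and blot matched cultures for phosphorylated and total eIF2α. Keep the pulse if background-corrected counts and phosphorylation both match vehicle. Otherwise shorten it, lower the dose or fix without drug.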